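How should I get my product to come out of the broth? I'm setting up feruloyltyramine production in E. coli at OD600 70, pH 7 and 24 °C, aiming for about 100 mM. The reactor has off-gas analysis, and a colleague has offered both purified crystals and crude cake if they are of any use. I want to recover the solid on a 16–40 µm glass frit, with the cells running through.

Best answer. Whenever a precipitate has to be caught on a filter, ask how many particles will share its mass. Seeding is supposed to give fewer, larger ones, but it may instead distribute growth over a host of little ones that choke the pores.

That is probably what either of your colleague's samples would do. Data are sparse and the particle explanation is unconfirmed, but both kinds of seed worsen filtration of this product. They flatten the supersaturation peak without adding titer or sparing the cells their initial dip in respiration. Recovery from the dip is helped, but you could lose your easy harvest.

So add no solid. Feed ferulic acid at about 5 mM/h with 10% excess tyramine, and let dissolved product reach 1.4–2 mM, after which it precipitates by itself. Expect CO2 output to fall by 50–60% and return within 0.5–5 hours. An early drop that persists, with substrate accumulating, calls for a slower feed. Vacuum-filter promptly, since more than two days at 4 °C also spoils filtration, then wash once or twice with 30–50 mL of 2% HCl and dry.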